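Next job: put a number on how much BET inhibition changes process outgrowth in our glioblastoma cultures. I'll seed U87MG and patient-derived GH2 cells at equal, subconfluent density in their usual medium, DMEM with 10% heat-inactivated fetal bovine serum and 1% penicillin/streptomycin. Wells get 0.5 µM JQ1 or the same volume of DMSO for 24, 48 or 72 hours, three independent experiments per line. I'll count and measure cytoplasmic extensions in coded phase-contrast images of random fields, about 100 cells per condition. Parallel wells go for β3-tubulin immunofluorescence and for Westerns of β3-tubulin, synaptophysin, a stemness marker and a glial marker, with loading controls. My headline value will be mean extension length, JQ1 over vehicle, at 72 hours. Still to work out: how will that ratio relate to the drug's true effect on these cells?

The ratio should be a fair estimate of how much 0.5 µM JQ1 changes extension length over 72 hours in this medium. Solvent, serum and seeding are matched, and coded images of random fields keep my expectations out of the measurements.

What could undo that is crowding. JQ1 will probably slow proliferation, so vehicle wells will end up denser. If they became confluent, their extensions could be shortened or hidden by neighbours, inflating the ratio. However, 72 hours allows only roughly two or three doublings, and I'm starting subconfluent, so ordinary sparse seeding leaves room to trace individual cells. The 24 and 48 hour images will also show whether the difference appears while both groups have plenty of space.

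The straightforward reading holds, and the ratio should track the true effect within sampling error. I'll calculate it separately for each line and experiment, and report the geometric mean with an interval based on the three experiments. Extension counts will show whether cells also make more processes, and the markers whether the change looks neuronal.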